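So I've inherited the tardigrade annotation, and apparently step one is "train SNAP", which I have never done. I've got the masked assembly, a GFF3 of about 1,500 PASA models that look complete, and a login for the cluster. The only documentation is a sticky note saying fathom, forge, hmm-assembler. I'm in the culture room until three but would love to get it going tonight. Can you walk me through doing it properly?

Tonight is realistic, since training takes minutes and only the conversion is fiddly.

1. Keep one complete model per locus, remove near-duplicates, and reserve about 150 for testing and another 150 for tuning.

2. Convert the rest to SNAP's ZFF format, for example with AGAT's agat_convert_sp_gff2zff.pl. Check that the output uses CDS coordinates, because PASA exons include UTRs. Name the files genome.ann and genome.dna, with matching sequence names in the same order.

3. Load SNAP and run `fathom genome.ann genome.dna -validate`. Drop models with errors. If most fail, suspect the conversion.

4. Run `fathom genome.ann genome.dna -categorize 250`, then `fathom uni.ann uni.dna -export 250 -plus`. The usual flank is 1000 bases, but in compact genomes like yours long flanks can lower SNAP's exon accuracy, possibly because unannotated neighbours get learned as intergenic DNA.

5. In a fresh subdirectory, run `forge ../export.ann ../export.dna`, then `hmm-assembler.pl tardigrade . > ../tardigrade.hmm`.

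6. Go back up and submit `snap -gff tardigrade.hmm assembly.fa > snap.gff` as a cluster job, adding `-lcmask` if repeats are in lowercase.

Your genome may favour another flank, so tomorrow train the same genes with 500 and 1000 under new filenames. Keep whichever gives the best exon sensitivity and specificity within your tuning genes, then compare its predictions with the coding exons of your test genes. If fewer than roughly half match, recheck the conversion. MAKER takes the HMM directly, whereas EVidenceModeler needs SNAP's output converted to its GFF3 format.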